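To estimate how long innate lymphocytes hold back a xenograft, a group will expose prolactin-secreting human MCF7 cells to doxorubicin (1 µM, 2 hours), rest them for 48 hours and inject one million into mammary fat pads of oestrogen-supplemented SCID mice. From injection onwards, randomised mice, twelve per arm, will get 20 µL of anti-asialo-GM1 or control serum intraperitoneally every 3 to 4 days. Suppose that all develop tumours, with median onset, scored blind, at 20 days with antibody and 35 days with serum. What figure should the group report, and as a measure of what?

SCID mice lack functional T and B cells but retain natural killer (NK) cells. Anti-asialo-GM1 depletes NK cells efficiently, and dosing every 3 to 4 days keeps them low. The difference in onset therefore estimates the delay imposed by the cells that the antibody removes. Doxorubicin exposure, prolactin, oestrogen and the injection of serum are common to both arms.

The antibody is not perfectly specific, since it also removes basophils and can affect some macrophages, and it spares some other innate lymphoid cells. NK cells are nevertheless the most plausible main effectors, because they kill tumour cells and recognise the stress ligands that DNA damage induces. All mice developed tumours and scoring was blind, so the medians can be compared directly.

The group should report a 15-day difference in median onset (35 versus 20 days), with a confidence interval. It measures the delay in tumour appearance attributable to anti-asialo-GM1-sensitive cells, principally NK cells, in this xenograft model.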